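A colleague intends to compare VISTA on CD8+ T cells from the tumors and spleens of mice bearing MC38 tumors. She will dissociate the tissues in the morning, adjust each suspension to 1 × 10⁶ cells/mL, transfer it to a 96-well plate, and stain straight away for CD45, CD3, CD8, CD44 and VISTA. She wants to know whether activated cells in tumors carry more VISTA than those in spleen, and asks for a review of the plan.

The cell concentration is acceptable for this experiment. A figure of 1 × 10⁶/mL would be a concern if she were reseeding activated mouse CD8+ T cells for culture. In 96-well plates, those cells lose surface VISTA within 24 hours once diluted below around 3 × 10⁶/mL, so an overnight rest at her concentration could erase the signal she wants.

Her cells, however, go directly from tissue to stain. The plate merely holds them during labeling, and there is no period of dilute culture or reseeding step to alter.

The usual precautions for tissue cytometry are enough. She should process spleen and tumor comparably, including any enzyme treatment, keep the suspensions cold after dissociation, and block Fc receptors. A viability dye and an isotype or knockout control for each tissue will help distinguish real signal from background. She can then gate live, single CD45+ CD3+ CD8+ cells with high CD44 and compare VISTA intensity above background between tissues, paired by mouse. I recommend running the experiment at the concentration she proposes.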